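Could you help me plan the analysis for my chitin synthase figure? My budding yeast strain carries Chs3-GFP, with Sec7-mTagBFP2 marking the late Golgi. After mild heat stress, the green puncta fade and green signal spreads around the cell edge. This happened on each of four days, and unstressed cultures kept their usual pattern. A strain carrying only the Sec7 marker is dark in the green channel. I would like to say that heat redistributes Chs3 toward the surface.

Go ahead with your stressed-versus-unstressed comparison. A ring calls for a tag swap when it comes from mTagBFP2, whose fusions can show spurious surface signal that varies between experiments. Your ring comes from GFP. The blue tag only labels an internal reference, and your marker-only strain excludes bleed-through.

Score the fraction of cells with green rings, blind to treatment, and plot the paired values for each day. Ignore any blue rim. If the scores confirm your impression, report that heat redistributes Chs3-GFP toward the cell surface.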